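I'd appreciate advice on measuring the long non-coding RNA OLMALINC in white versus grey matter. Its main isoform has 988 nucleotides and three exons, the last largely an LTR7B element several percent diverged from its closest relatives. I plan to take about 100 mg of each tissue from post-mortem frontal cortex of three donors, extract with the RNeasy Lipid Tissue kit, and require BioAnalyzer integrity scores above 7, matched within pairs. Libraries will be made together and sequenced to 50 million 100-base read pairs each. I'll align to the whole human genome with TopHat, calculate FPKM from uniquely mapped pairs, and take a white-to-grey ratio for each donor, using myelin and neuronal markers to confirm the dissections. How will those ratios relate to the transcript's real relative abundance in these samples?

Let's draw the three exons and mark the LTR7B, where we might lose reads as multimappers or gain them from related copies. Several percent divergence gives us roughly six to ten distinguishing bases across a 200-base read pair, and some pairs also reach into another exon. Most should therefore map uniquely and correctly. Any residual loss depends on sequence, so for the same main isoform it largely cancels between tissues from one donor. Substantial false signal would require a highly expressed, nearly identical copy, which the stated divergence argues against.

We might also worry that unequal post-mortem degradation changes recovery. With integrity above 7 and matched within pairs, a transcript of only about one kilobase, and libraries made together, that effect should be small.

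So we expect each donor's ratio to track the real white-to-grey relative abundance in both direction and approximate size, provided counts are adequate. A true fourfold enrichment should read near fourfold, even if both FPKM values are slightly low. We should describe this as abundance relative to each tissue's sequenced RNA pool, since FPKM does not measure copies per cell or per milligram.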